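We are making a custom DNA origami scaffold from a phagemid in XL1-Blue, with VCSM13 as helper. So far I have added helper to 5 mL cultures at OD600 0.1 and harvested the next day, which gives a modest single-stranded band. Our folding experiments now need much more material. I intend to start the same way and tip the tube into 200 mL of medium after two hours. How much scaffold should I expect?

You cannot assume that forty times the volume will give forty times the scaffold. In DH12S with M13KO7, output depends on how many cells were infected at the outset. Infection near OD600 0.6 gives several times more than at 0.1, extra helper does not compensate, and later dilution can eliminate the product. Experience elsewhere is mixed, and some strains tolerate dilution well, so test your pair first.

1. Infect equal small volumes at OD600 0.1 and 0.6, both at five phage per cell. The dose in pfu is 5 × OD600 × 8 × 10⁸ × mL.
2. After two hours, dilute part of each fortyfold and leave the rest undiluted. Add kanamycin and shake equal volumes overnight.
3. Precipitate particles from 1 mL of each. Digest for an hour at 42 °C in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K, and compare on 0.7% agarose.

Scale up whichever condition gives the strongest band. If dilution weakens it, grow the full 200 mL before infecting.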